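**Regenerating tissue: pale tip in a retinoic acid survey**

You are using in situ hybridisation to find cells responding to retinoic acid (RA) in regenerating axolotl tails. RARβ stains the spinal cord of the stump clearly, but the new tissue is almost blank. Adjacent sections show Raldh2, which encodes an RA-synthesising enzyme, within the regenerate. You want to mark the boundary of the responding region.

**Possible cause.** The regenerate may respond to RA without expressing much RARβ. This happens in the late chick tailbud, where Crabp2 exposes activity that RARβ barely registers. Your stained stump rules out a failed probe but leaves this possibility open, and longer colour development will not resolve it.

**Remedy.** Test candidate readouts inside the regenerate before drawing any boundary.

1. Add a Crabp2 probe. Its known response elements are DR1/DR2, whereas RARβ uses DR5, although you cannot assume identical regulation in axolotl.
2. Treat matched regenerates with vehicle, RAR and RXR antagonists, or a synthesis inhibitor. Chick explants receive 5 µM antagonists or 1-10 µM disulfiram for 24 hours, but establish tolerated doses for your material.
3. Develop all groups together and compare equivalent regions of new tissue.
4. Keep targets whose staining there drops under inhibition. Induction by extra RA does not prove that their usual expression depends on it.

**If nothing drops.** Report activity as unresolved. Crabp2 may have its own blind spots, and Raldh2 expression does not guarantee RA production.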